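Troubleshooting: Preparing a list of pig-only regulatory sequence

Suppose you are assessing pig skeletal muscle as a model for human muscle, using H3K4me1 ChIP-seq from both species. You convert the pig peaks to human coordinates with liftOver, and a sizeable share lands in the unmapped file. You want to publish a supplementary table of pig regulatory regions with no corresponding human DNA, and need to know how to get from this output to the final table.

Diagnosis: The unmapped file shows only what liftOver could not place. Between species, an independently built multispecies alignment can place some of those peaks, so publishing the file unchanged risks listing shared sequence as pig-only.

Check: The number and reliability of such recoveries are unknown for these samples. Obtain an Ensembl EPO alignment with your pig and human assemblies, and run liftOver at minMatch 0.1. Look up a few hundred failures and some successes in EPO, also requiring 10% aligned. Compare the flanking genes of recovered peaks, and the positions of peaks that both sources place.

Action: If few failures are recovered, keep the liftOver result. If positions clash or gene order breaks, start by tightening the cutoff. If many are recovered with matching neighbors and shared positions agree, query every peak against EPO, accepting at least one base aligned to a human base. Remove from the candidate list anything that either source places, even if it overlaps no human peak. Publish the remaining peaks as non-alignable by both sources.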